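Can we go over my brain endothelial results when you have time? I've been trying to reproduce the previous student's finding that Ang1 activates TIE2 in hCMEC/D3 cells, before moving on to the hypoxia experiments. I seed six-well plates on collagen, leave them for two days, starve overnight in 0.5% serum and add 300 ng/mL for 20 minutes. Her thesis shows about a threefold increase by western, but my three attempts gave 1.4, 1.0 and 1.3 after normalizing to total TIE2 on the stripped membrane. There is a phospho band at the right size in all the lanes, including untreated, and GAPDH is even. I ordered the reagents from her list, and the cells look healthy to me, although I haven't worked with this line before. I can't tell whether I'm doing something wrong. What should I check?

My best bet is weak Ang1, with high basal phosphorylation next. Your dose and timing are reasonable, and nothing you describe is an obvious mistake.

1. Check the ligand. Ang1 activity depends on multimerization and varies with lot and storage. Use a fresh aliquot with carrier BSA, and check her notebook for a different form, such as COMP-Ang1, or clustering with an anti-His antibody.
2. Look at the baseline. Overnight starvation can stress cells, and changing medium can itself trigger signalling. Try four hours without growth supplements, then add Ang1 in a small volume.
3. Match her confluence and passage. Two days may not give a mature monolayer, and cell contacts shape TIE2 signalling. Stay below about passage 35.
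4. Question the band. Phospho-TIE2 antibodies can cross-react, and incomplete stripping distorts normalization. Run duplicate gels, and use fresh vanadate in the lysis buffer.

For the next run, compare vehicle with fresh Ang1 at 300 and 600 ng/mL under both starvation conditions, blot pAKT too, and include HUVECs if available. If only HUVECs respond, suspect your cells and thaw her stock. If neither responds, change the Ang1 lot. If pAKT rises but pTIE2 doesn't, immunoprecipitate TIE2 and blot for phosphotyrosine.

Ask for her original scans as well, since her untreated lanes will show whether your baseline is unusual.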